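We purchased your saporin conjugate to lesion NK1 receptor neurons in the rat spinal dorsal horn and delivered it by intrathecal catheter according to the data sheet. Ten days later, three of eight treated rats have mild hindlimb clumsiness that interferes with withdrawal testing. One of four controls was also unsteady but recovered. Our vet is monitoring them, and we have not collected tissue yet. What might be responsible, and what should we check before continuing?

My best bet is catheter injury or compression, since a control was also unsteady. Persistent deficits only in treated rats leave open toxin damage to the ventral horn, where some motor neurons express NK1 receptors. These numbers cannot separate the two.

Pause dosing and withdrawal testing in affected rats, and score everyone's gait blind. Onset is your quickest clue. Clumsiness within a day or two of surgery, especially if asymmetric, suggests trauma, while gradual onset several days after dosing suggests toxin. Ask your vet to check for infection, and report worsening weakness or bladder retention immediately.

Recheck the dilution, injection and flush volumes, and exact conjugate, since SSP-SAP is used at lower doses than SP-SAP.

At around two weeks, or sooner if welfare requires, perfuse affected rats alongside unaffected ones and controls. Leave the catheters in to locate the tips. Stain for NK1R, ChAT and GFAP, and add H&E. Focal damage along the catheter indicates a mechanical cause, while motor neuron loss beyond it implicates toxin.

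Next time, use finer tubing, allow a week's recovery, and dose only rats with normal gait. If motor neurons are lost, pilot half the dose with a matched Blank-SAP control. If catheter injury persists, switch to lumbar puncture.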